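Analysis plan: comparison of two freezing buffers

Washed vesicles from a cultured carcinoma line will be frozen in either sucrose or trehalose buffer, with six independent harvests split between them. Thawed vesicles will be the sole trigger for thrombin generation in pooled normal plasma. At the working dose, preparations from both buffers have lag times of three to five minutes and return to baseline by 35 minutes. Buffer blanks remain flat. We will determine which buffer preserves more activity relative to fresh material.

The assay will use untreated plasma. We considered whether it needed modification, because weak vesicle preparations, such as those from healthy blood, are heavily damped by tissue factor pathway inhibitor. Their curves start late, repeat poorly and may not finish within 90 minutes. Such samples call for antibodies against that inhibitor, with plasma collected in low-contact-activation tubes to keep blanks flat.

Our preparations start within five minutes and finish by 35 minutes in both buffers. They are strong triggers, so the reason for blocking is absent.

Each preparation will be run in duplicate at the working dose, without added phospholipid, alongside calibrators and blanks from the same plasma pool. The primary outcome will be mean peak thrombin divided by the peak for fresh vesicles from the same harvest. We will compare the logarithms of these ratios between buffers with a paired t test, reporting the geometric mean ratio and its 95% confidence interval. Lag time and endogenous thrombin potential will be secondary outcomes. Routine review will cover duplicate agreement, curve completion and blanks.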